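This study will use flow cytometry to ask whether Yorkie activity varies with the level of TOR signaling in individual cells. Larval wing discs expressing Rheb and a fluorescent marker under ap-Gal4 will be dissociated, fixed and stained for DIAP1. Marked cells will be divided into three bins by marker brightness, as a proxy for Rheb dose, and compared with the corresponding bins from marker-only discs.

The primary endpoint will be signal from Yorkie transcriptional reporters that have been validated by knockdown. DIAP1 cannot fill that role, because abnormally high TOR strongly lowers the protein in wing discs without a detectable reporter change. Counting more cells would only make the misleading difference more precise.

Separate stocks will carry fj-lacZ and 2B2C-lacZ, and each sample will be co-stained for beta-galactosidase and DIAP1. Control, Rheb and Yorkie RNAi samples will share the driver, rearing temperature, larval age and cytometer settings. Within each bin, median signals will be normalized to the matching control, with independent dissections as replicates.

A reporter that does not decrease with Yorkie RNAi will be excluded as uninformative. DIAP1 will be plotted only beside the retained reporters. Steady reporter signal will be described as no detectable change, since persistent beta-galactosidase could obscure a small decrease.

We will infer reduced Yorkie output only where the retained reporters decline with Rheb. A fall confined to DIAP1 will be recorded as a protein change and will not be assigned to Yorkie.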